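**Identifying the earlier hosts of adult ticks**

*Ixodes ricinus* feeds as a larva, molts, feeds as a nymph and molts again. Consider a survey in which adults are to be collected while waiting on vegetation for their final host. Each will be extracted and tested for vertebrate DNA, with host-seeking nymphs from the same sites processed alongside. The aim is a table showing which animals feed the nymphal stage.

The natural first move is to assign each adult's detected host to its latest meal. However, some laboratory-reared, membrane-fed adults of this species show larval-host DNA. Most meals in those ticks go undetected, and the larval host sometimes appears alone, so even a single-host result does not identify the stage. Findings differ among laboratories, and you should check your own system.

1. Look for repeatable two-host signals in adult extracts, comparing them with nymphs and extraction blanks. An excess in adults suggests DNA persisting from the larval meal, so do not automatically discard mixtures. A lack of excess does not exclude persistence.
2. If repeats disagree, first try triplicate assays with negative controls. These may recover missed meals, but also add opportunities for false positives.
3. Whatever the screen shows, rear ticks on one known blood as larvae and another as nymphs. Test the adults, including recently molted ones, against controls never given the larval blood.
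4. If the larval host exceeds control levels, stop assigning stages. If controls show it equally often, fix contamination or specificity and retest.
5. If many adults show the nymphal host and none the larval host, assign nymphal meals for the assay, hosts and tick ages tested. If few meals are detected, the check is inconclusive.
6. Unless the check supports assignment, report "larval or nymphal meal, stage unresolved." Do not correct field counts with laboratory rates.

To recover stage information, first try estimating larval hosts from host-seeking nymphs, and nymphal hosts from nymphs collected on animals.

A student might ask, "Can I count on that substitute, and what if I cannot catch enough animals?"

It is a reasonable approach rather than a proven fix, and it covers only the animals you can sample. If coverage is poor, publish the larval hosts from your nymphs and list the adults' hosts with stage unresolved.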